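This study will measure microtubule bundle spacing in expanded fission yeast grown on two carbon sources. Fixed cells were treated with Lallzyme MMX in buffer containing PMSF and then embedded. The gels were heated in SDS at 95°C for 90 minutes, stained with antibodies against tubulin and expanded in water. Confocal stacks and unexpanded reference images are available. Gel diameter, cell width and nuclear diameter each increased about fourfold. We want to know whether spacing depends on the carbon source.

**Preparation review.** PMSF during wall removal is a concern when a minimal proteinase K digestion is used to spare a fluorescent protein. Under those conditions, Lallzyme's own protease appears to contribute to homogenization, and blocking it can restrict expansion. Our samples were homogenized with hot SDS, which does not depend on that contribution. The agreement among gel, cell and nuclear enlargement supports using them as prepared.

**Measurements.** We will calculate each gel's expansion factor as mean expanded cell width divided by mean reference width for the same culture. An analyst blinded to growth condition will trace bundles in interphase cells and measure nearest-neighbor distances at the cell midpoint. Each distance will be divided by the expansion factor. Torn or incompletely imaged cells will be excluded and counted.

**Comparison.** We will average spacing within cells and then within independent cultures, which will serve as replicates. We will report the difference between carbon sources with a 95% confidence interval. Further samples will follow the existing protocol, including PMSF.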